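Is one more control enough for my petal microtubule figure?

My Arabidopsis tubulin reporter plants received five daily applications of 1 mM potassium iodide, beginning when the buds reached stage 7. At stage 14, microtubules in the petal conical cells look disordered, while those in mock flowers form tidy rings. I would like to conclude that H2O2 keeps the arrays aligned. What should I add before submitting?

Most people would just confirm that H2O2 fell. That misses the rise in superoxide signal that follows repeated iodide dosing in mature petals. Using identically treated plants without the reporter, stain sibling petals with CM-H2DCFDA for H2O2 or dihydroethidium (DHE) for superoxide. Expect treated petals to be brighter with DHE, so set that gain on them and keep it fixed. Labs report mixed results, so check each dye's background-subtracted treated/mock ratio yourself. If DHE rises while CM-H2DCFDA falls, report both, because either change could underlie your disordered arrays.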